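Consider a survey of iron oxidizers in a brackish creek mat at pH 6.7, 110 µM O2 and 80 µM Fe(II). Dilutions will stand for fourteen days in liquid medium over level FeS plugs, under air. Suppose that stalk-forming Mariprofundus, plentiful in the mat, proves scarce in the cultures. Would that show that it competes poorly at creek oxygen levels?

The inference assumes that the cells experience the aerated liquid. Yet organisms tethered to heavy particles tend to collect beneath it, and a competition is decided by conditions where the competitors lie.

Mineral stalks may cling to the glass, but any rust that sinks would come to rest on FeS, which leaves almost no oxygen at its surface. This probably explains the weak enrichment of Gallionellaceae in such tubes, and is a reasonable suspicion for Mariprofundus. Oxygen starvation could thus be mistaken for poor competitiveness.

To find out, run parallel tubes with an FeS-free shelf. Set 0.5–0.8 mL of FeS gel at 45° on a 0.5% agarose base, leaving part exposed. Add 4 mL of medium matched to the creek's major ions and start under air. Measure O2 and Fe(II) at the shelf in blanks, adjust plug size or depth toward creek values, and judge competitiveness only from shelves that match them.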